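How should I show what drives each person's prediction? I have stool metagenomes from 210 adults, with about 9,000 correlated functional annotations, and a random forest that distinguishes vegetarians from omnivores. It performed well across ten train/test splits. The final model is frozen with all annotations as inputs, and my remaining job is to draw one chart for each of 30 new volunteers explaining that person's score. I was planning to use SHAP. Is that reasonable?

Yes, SHAP suits this job.

There is a reason to hesitate with data like yours when the aim is a consensus shortlist. If you cut each split's ranking at its knee and keep only annotations that pass everywhere, small changes in rank can wipe out the list without affecting accuracy. Gini importance averaged over about 20 forests can be steadier than SHAP there, though reports conflict and anyone making such a list should compare the two on matching splits. Repeated pruning can also shed informative annotations when the groups are easily distinguished.

Your model, however, is frozen with every annotation included. Nothing faces a cutoff, an intersection or another round of pruning. Gini importance would also give you just one ranking for the entire forest, which cannot explain an individual's score. Proceed as you intended:

1. Process the new samples exactly as you processed the training samples, with the same normalization and column order.
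2. Build a tree explainer for the frozen forest, using a representative background sample from the training data. Note which class and output scale it explains.
3. Calculate SHAP values for the 30 volunteers.
4. Verify that, for each person, the baseline plus the sum of the contributions equals the model's output within numerical tolerance.
5. Draw a waterfall chart for each volunteer, showing the largest contributions and combining the remainder into one bar so that the total is preserved.
6. State the held-out performance alongside the charts, so that readers know how much confidence a score deserves.

In the captions, explain that correlated annotations can share credit, which means that a small bar does not show a function to be biologically irrelevant. The charts describe how this particular model reached its predictions, and they do not establish that diet caused any of the differences.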